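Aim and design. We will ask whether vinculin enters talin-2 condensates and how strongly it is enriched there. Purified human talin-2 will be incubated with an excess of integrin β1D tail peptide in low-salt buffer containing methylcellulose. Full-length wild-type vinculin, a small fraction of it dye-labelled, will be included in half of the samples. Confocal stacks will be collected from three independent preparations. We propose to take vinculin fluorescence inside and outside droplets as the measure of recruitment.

Recruitment can be measured once droplets exist, and talin-2 already forms them with excess β1D peptide under crowding. Wild-type vinculin joins those droplets. Activating mutations are needed when vinculin alone must drive talin-2 condensation in crowded, low-salt solution, where the full-length protein must have both of its head–tail contacts disrupted. Every sample here contains the peptide, so we will use wild type as proposed.

Droplets will be segmented in transmitted light, using the same settings throughout. For each field, we will subtract the background measured in vinculin-free samples, then divide the mean vinculin intensity inside droplets by the mean intensity in the surrounding solution. A ratio above one will indicate enrichment. Fields will be averaged within each preparation, and preparations will be treated as the independent replicates.

Total droplet volume will be a secondary outcome. Wild-type vinculin slightly lowers it, so a small decrease will not be counted as failed recruitment or as a reason to change constructs. We will report the enrichment ratio for wild-type vinculin as the primary result.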